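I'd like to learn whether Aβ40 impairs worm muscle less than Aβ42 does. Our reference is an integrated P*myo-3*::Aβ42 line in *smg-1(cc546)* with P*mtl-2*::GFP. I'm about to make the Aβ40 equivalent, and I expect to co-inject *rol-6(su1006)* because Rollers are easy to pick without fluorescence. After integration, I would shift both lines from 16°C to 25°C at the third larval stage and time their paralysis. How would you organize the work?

Change the injection mix to P*mtl-2*::GFP, which costs little while the line is still unbuilt. Among inducible Aβ42 strains, Rollers become paralyzed later than those with intestinal GFP. The lag hasn't been rigorously characterized, but it runs in the direction you would read as Aβ40 being milder.

Keep several independent integrants, because copy number and insertion site can change expression even when markers agree. Harvest each alongside the reference 24 hours after warming. Run 20 μg of protein per lane and probe with 6E10, which recognizes both peptides. Add up the entire lane and normalize to total protein. Choose lines whose signal resembles the reference, remembering that one time point can't rule out a slower rise.

Score those lines beside the Aβ42 strain in repeated assays, and accept only a consistent difference. To confirm it, see whether an independent Aβ40 and Aβ42 pair, both Rollers, falls in the same order.

Start by injecting Aβ40 with the GFP marker, and let the blot decide which integrants you assay.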